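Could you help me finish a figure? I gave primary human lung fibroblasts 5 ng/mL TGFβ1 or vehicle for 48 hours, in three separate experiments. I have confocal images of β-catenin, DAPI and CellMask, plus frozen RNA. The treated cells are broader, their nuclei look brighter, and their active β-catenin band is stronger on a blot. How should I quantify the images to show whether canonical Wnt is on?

Measure whether the nuclei gained more than the cytoplasm did. TGFβ can lift all of a fibroblast's β-catenin, including the dephosphorylated form on your blot, while Wnt transcription stays off. Neither observation settles it yet.

1. Run secondary-only wells and APC siRNA with a non-targeting control alongside your treatments.
2. Outline nuclei with DAPI, and subtract them from the CellMask outlines to get cytoplasm.
3. Subtract the matching secondary-only background from each compartment's mean, then divide nuclear by cytoplasmic signal for each cell.
4. Summarise by experiment and compare your three treated and vehicle pairs, showing both intensities too.
5. Because your cells spread, repeat this with a ring of cytoplasm around the nucleus.

Expect APC knockdown to increase both nuclear signal and the ratio. If TGFβ does likewise, that supports activation. If everything brightens but the ratio holds or dips, describe accumulation without nuclear enrichment.

Different groups get different answers with TGFβ, and your lung cells could really respond, so test AXIN2 in that RNA, provided serum conditions matched.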